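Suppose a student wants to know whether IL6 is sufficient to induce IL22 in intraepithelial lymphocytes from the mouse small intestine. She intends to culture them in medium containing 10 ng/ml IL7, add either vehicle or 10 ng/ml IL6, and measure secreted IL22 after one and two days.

**1. If only the IL6 wells contain IL22, has she shown sufficiency?**

No, because those wells also contain IL7. In mouse EL4 T cells, IL7 alone induces no IL22, yet it strengthens the response to IL6. A blank control therefore cannot clear IL7 of involvement. Whether intraepithelial lymphocytes share this behavior remains to be determined.

**2. What should she compare?**

She should give washed cells vehicle, IL7, IL6 or both, alongside a positive control with and without IL7. At 24 and 48 hours, she should divide IL22, measured by calibrated ELISA, by the viable count. She then compares IL6 minus vehicle against both minus IL7.

**3. What may she conclude?**

Induction in healthy IL7-free cells supports sufficiency under these culture conditions. Equal per-cell effects justify her original subtraction at that dose, whereas a larger effect with IL7 calls for reporting each arm. If the cells survive poorly without IL7, she should keep it, leave sufficiency unclaimed and describe the response as conditional on IL7.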